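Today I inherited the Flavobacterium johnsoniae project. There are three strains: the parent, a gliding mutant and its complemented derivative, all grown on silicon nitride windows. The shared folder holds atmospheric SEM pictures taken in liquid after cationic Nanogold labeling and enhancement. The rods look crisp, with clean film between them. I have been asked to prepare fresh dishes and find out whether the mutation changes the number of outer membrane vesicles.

I must counterstain the membranes with osmium, thiocarbohydrazide, more osmium, uranium and lead after the gold. That clean film may be carrying vesicles I cannot see. Surface gold probably puts too little metal on such tiny objects, so all three strains could look alike even if they differ. Osmium binds the lipid, thiocarbohydrazide anchors a second layer, and uranium and lead deepen the contrast.

I will book the fume hood for two days. Everything is at room temperature except the overnight step. After steps 2, 3 and 5–9, I will give three 3-minute washes in distilled water.

1. I fix for 30 minutes in 1% paraformaldehyde and 3.5% glutaraldehyde in 0.1 M phosphate, pH 7.4, and rinse.
2. I label for 20 minutes with 6 µM cationic 1.4 nm Nanogold.
3. I gold-enhance for 10 minutes.
4. I wash in 0.15 M cacodylate with 2 mM calcium chloride, pH 7.4.
5. I add 2% osmium tetroxide and 1.5% potassium ferricyanide in that buffer for 20 minutes.
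6. I apply filtered 1% thiocarbohydrazide for 20 minutes.
7. I follow with 2% aqueous osmium tetroxide for 30 minutes.
8. I leave 2% aqueous uranyl acetate on overnight at 4 °C.
9. I stain with 0.4% lead citrate for 2 minutes.
10. I image under about 10 mg/mL glucose, which scavenges radicals, at 30 kV and up to about 20,000×.

The benefit is only qualitatively established, and I do not know what fraction will still escape me. Before believing any low count, I need to see purified vesicles, comparing dishes with and without counterstain. A stained medium-only dish will show me what precipitates look like, and negative-stain TEM can confirm budding.

I will report vesicles per cell and per 100 µm². Since I only see material retained within roughly 2–3 µm of the film, total release needs its own supernatant measurement.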